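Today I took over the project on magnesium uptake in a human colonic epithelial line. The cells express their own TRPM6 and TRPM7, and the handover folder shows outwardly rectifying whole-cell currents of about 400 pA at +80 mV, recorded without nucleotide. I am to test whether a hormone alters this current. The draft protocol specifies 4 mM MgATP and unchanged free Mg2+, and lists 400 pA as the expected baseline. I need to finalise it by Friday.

What catches my eye is that these channels are endogenous, yet the baseline is carried unchanged into 4 mM MgATP. That assumes the insensitivity reported for overexpressed heteromers. In mouse trophoblast stem cells, native TRPM6 merely moves the IC50 from about 1.5 to 3.2 mM.

I'll start from I = I0 / (1 + ([MgATP]/IC50)^1.8). With I0 at 400 pA and an IC50 of 3.2 mM, I get about 160 pA. If TRPM6 is scarce here, it could be nearer 60 pA. Holding free Mg2+ constant won't prevent this, because the two inhibit separately.

I only need to keep the hormone's kinases supplied, so I'll try 1.5 mM, which predicts about 320 pA, and check signalling with a positive control.

These parameters come from one mouse cell type, and I don't know that they hold in human colon cells. I'll alternate 0 and 1.5 mM pipettes and compare plateaus at +80 mV after about 400 seconds. If the ratio is far from 0.8, I'll titrate and fit my own curve. Cell numbers can wait until I have the mean and scatter in the chosen solution.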